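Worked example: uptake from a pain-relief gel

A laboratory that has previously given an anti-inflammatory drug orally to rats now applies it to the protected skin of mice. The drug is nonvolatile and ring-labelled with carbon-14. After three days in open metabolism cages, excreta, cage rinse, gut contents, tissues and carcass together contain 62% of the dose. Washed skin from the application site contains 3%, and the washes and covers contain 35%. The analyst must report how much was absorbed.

The usual approach is to sum the label in excreta and body, and its flaw is that it misses anything exhaled. Mice can convert a nonvolatile, ring-labelled compound to CO₂ even when rats scarcely do, and oral data from either species put no upper limit on the loss after skin dosing. When air was not trapped and label is unaccounted for, the sum is therefore only a lower bound.

Here, however, the fractions total 62 + 3 + 35 = 100%. Substantial exhalation would have left a gap, and there is none. A loss small enough to hide within counting error would matter little beside an absorbed fraction of 62%. The judgment would differ if the missing share rivalled the absorbed share, even with recovery inside the customary 90–110% range.

The analyst should report absorption as 62%, with a further 3% in the dose-site skin listed as potentially absorbable. The washes and covers count as unabsorbed. No adjustment or repeat experiment is needed for this dose.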